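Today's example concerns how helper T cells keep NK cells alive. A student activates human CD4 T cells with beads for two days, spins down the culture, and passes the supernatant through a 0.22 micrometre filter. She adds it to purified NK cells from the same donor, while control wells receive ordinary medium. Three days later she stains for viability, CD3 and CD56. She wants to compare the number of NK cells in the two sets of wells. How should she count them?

The standard answer is to count CD3-negative, CD56-positive cells, and its weakness is that it assumes every surface protein belongs to the cell displaying it. When NK cells grow in direct contact with activated T cells, some acquire CD3 and look faintly CD4-positive. Strict exclusion then undercounts them, and we need a dye applied beforehand, or positive NK markers, to find them.

But look at what she actually put into her wells. It was filtered supernatant. The T cells stayed behind, so her NK cells had no activated partners to touch, and the contact that drives this problem never happened.

She should therefore use the standard answer. She gates live singlets, selects CD3−CD56+ events, and compares absolute counts using identical gates in both conditions. She can overlay the CD3 histograms during routine analysis to confirm that the NK cells have not shifted. She needs no tracking dye, and widening the gate would only risk admitting any T cells left over from her purification.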